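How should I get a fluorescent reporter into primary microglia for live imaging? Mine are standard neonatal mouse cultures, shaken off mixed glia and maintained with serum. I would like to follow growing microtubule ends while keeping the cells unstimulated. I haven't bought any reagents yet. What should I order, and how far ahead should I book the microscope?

Order single-stranded AAV-DJ with a CBh-driven plus-tip reporter, apply 5 × 10^4 genomes per cell, and book for two days later. Microglia's reputation steers people toward mRNA, evolved capsids or five-to-seven-day waits, but cultures like yours take this off-the-shelf capsid readily. Expect a dim, consistent signal that tracks well, with no detectable rise in inflammatory markers. Not every lab finds the same, so test threefold above and below that dose, count labeled cells, and compare inflammatory transcripts with untreated wells before committing.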